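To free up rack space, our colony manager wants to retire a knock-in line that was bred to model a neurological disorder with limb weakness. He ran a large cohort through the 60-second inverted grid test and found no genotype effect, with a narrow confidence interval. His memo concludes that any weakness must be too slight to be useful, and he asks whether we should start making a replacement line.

Keep the line for now. His interval describes grid time, which even markedly impaired animals can sustain by parking themselves with hind feet hooked and tails curled around the wires. More mice cannot fix that.

Score movement, hooking and tail use on video. Then hang each mouse from a single 3 mm rod over padding, three times for up to a minute. Compare genotypes on each trial for falling, raising the hindquarters and traveling, and treat reaching an end post as success. This approach rests on one line, so check the times against the footage before deciding.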